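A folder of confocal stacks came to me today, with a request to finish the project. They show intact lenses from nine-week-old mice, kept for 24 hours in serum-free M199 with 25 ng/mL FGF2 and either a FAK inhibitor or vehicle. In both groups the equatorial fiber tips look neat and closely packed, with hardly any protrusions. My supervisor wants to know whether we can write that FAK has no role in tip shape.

Images like these can arise when the medium has already pushed both groups the same way. FGF2 damps basal protrusions, and at 5–25 ng/mL it also crowds the tips. A normal lens has smooth hexagons on its youngest fibers but lamellipodia on slightly older ones, so all this neatness could be concealing a drug effect.

I will repeat the experiment at 1 ng/mL, roughly what an intact lens needs for a day. Being well below the explant differentiation dose did not make 25 safe. I will keep some FGF2 because its absence brings spikes and stress fibers.

First I will compare vehicle lenses with ones fixed at dissection, registered at the fulcrum. The low dose has only limited, descriptive support, so if either zone differs I will run 0, 0.5, 1 and 5 ng/mL and adopt whichever looks most like fresh tissue. Next I will find where this inhibitor becomes toxic in that medium and stay below it, since customary doses can distort fibers. Our conclusion about FAK must wait until then.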